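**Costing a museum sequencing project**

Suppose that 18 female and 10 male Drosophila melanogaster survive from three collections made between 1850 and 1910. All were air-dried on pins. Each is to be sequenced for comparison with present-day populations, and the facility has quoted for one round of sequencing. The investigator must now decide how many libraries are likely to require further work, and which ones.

Ranking the flies by tissue mass would direct the reserve to the males, probably wrongly. A male of about 1 mg can furnish a good genome after two centuries. Females weigh nearly twice as much, yet appear more prone to weak libraries, possibly because slower drying prolongs decay.

Estimate the requirement separately by sex:

Expected weak libraries = females × (1/3 to 1/2) + males × 1/10.

Here the allowance is six to nine females and one male, so nearly all the reserve belongs to the females. The oldest females may need more still.

Begin with shallow, paired 50 bp sequencing, and adjust for insert length, mapping and duplication. After the main run, spend the reserve on genomes below 10× depth or 80% breadth that still have unique molecules to offer. Those remaining weak can usually be kept by scoring one allele, the most frequent base, per site.

The direction is more trustworthy than the rates, and not every laboratory finds it. Test it by comparing male and female autosomal quality within each of the three collections.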